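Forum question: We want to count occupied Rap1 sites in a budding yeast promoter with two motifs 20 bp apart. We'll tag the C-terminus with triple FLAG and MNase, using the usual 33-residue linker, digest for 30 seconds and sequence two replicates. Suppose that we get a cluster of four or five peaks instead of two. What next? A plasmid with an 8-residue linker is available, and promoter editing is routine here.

Best answer: Extra peaks usually suggest overdigestion, but your 30 seconds is well short of the minutes that bring up weak sites.

I'd look harder at that spare plasmid. Pulling a tool closer to its attachment point brings it closer to the target only if the attachment point is itself near the target. Otherwise you may simply pull it out of range.

Your attachment point is Rap1's C-terminal domain, which is predicted to lie above the DNA-binding domains. Reach is the likely, though unproven, explanation for what happens with eight residues: cleavage becomes undetectable. You would trade a complicated profile for an empty one.

Stay with the long linker, FLAG and all, because shortening isn't a reliable way to tidy peaks. One Rap1 site can give three, on the flanks and between the motif's halves, so your cluster could well come from two sites. Subtract equally normalised free MNase counts, then average around strong, isolated motifs facing the same way to get the signature of one site. Finally, mutate each promoter motif separately and see which peaks go with it.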